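A quick reader would take the base in an iodine-driven guanidine synthesis for a mere helper. But tetramethylpiperidine is a secondary amine, like the intended reactant, and despite its bulk it captures their common intermediate and lowers the yield.

Likewise, fixing an extra pathway enzyme to yeast fat droplets can give less product than fixing only the best one, probably because room on the surface runs short. Each addition seems to take something that the original user needs.

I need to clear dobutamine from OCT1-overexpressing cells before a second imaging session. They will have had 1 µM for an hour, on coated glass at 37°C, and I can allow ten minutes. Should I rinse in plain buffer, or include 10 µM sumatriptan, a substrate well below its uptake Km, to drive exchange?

Sumatriptan would be my helper, and OCT1 the intermediate or surface in short supply. Once imported, it may compete for the way out, although nothing is consumed as in the synthesis, and the site of inhibition is unproven. I'd carry more dobutamine into a session that I believed was clean.

Plain buffer is the choice. This sumatriptan dose inhibits efflux, leaving roughly double the dobutamine from two minutes through ten. Low occupancy outside is no protection, and nor is failure to inhibit uptake. I'll wash twice, add fresh buffer, and assay spare wells at zero, 2, 5 and 10 minutes to see whether clearance is sufficient.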